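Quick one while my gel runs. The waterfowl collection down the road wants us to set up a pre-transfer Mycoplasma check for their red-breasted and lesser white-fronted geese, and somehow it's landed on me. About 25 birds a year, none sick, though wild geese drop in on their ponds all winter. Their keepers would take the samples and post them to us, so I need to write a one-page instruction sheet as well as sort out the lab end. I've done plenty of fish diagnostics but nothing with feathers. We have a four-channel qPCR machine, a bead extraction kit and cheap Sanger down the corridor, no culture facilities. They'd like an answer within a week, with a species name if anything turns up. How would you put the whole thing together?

I'd run a Mycoplasma genus PCR and Sanger sequence the positives, which fits within a week.

1. Have keepers take separate cloacal and choanal (roof of mouth slit) swabs, using dry flocked swabs and fresh gloves per bird. Include a photo of each site. Mark the cloacal swab as essential, rotated gently against the wall 1 to 2 cm in, since healthy geese tend to carry mycoplasmas there.
2. Ask for ring number, species, site and date, with chilled overnight posting Monday to Wednesday, a month before transfer.
3. Bead extract with a spiked internal control and a blank.
4. Run a published genus 16S assay with positive and negative controls.
5. Sequence both strands, adding rpoB for close relatives such as M. anserisalpingitidis and M. anatis. Mixed traces need species-specific PCRs or a reference lab. Some goose mycoplasmas are still unnamed.

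Healthy geese often carry mycoplasmas, so agree beforehand with the receiving vet which species would stop a move.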